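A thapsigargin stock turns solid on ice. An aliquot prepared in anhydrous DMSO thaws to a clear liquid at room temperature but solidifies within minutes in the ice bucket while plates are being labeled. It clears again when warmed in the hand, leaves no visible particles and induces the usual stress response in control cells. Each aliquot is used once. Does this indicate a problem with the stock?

No, the stock is behaving normally. Pure DMSO freezes at about 18.5 °C, so it solidifies quickly on ice and can even do so in a cool room. Absorbed water lowers that freezing point, so prompt freezing is just what you'd expect from dry solvent. A clear solution after thawing and the usual response in control cells show that the thapsigargin is dissolved and active. The brief extra freeze is no reason to replace it or question earlier experiments.

Next time, leave the aliquot in a rack at room temperature, away from direct light, while you label plates. It will be fine there for the length of a normal setup. Let it warm fully before opening so that it doesn't collect condensation, then vortex and spin it briefly. Make sure it has melted completely before pipetting, because the liquid in a partly frozen tube can differ in concentration from the whole.

Dilute into prewarmed medium just before use and mix promptly, keeping final DMSO at or below about 0.1% and matched in the vehicle wells. The remaining single-use aliquots can stay tightly capped at −20 °C.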